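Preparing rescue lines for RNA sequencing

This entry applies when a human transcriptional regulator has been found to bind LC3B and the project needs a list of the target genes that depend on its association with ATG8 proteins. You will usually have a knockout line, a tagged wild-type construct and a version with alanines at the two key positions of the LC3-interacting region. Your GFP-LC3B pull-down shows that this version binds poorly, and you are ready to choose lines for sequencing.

An LC3B pull-down reports on only one of six ATG8 paralogs. A double-alanine mutant may still bind most of the others and work normally, leaving truly dependent genes off your list.

1. Build a short deletion alongside the alanine mutant, because flanking contacts may sustain binding. Counting the aromatic residue as 0, start with −1 through +8. Refine this using conservation and a model of the bound peptide, sparing localization signals. If the motif is within a folded domain, perturb the ATG8 proteins instead.

2. Test both mutants against all six paralogs, since this determines what the sequencing can mean. Co-express each FLAG-tagged construct, including wild type, separately with GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. The regulator itself must carry no GFP.

3. Extract nuclei efficiently, as binding may occur only there. Capture GFP and blot inputs and eluates for FLAG, GFP and endogenous p62, which shows that each bait works.

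4. Test wild type against LC3B F52A/L53A. Weaker binding supports use of the usual docking site.

5. Divide recovered FLAG by its input and by recovered bait, then normalize to wild type. Require reproducible, strong loss with every paralog that wild type binds, plus normal abundance, localization and turnover. Prefer the alanine mutant if it passes, as it changes less. If neither passes, revisit the boundaries or seek another site.

6. Take both mutants into reporter assays, rescue and sequencing, and look for expression that tracks binding. Normal expression with a partial binder does not establish independence.

7. Confirm DNA binding and deplete several paralogs individually, because deletions can break other activities. Losing a relevant paralog should affect wild type more than the deletion.

Support for the deletion rests on one protein, mostly overexpressed, and the flank's role is unproven. Let your own panel decide the boundaries.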